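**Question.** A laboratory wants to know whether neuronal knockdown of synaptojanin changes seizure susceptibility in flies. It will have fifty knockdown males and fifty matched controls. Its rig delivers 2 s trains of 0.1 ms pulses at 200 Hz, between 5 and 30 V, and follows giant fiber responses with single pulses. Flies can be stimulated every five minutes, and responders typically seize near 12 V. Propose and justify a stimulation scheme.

**Model answer.** A damaged preparation could be mistaken for a resistant fly, but the giant fiber responses will tell these apart.

The less obvious difficulty lies in reusing a subject until it responds. This treats each unsuccessful attempt as leaving no trace, whereas organisms often become less responsive to what they have already met. Volunteers given a second social stress test, for instance, may no longer dwell on it afterwards, possibly through lost novelty, although their pulse still rises.

Here the early, weak trains would be the first encounter. The giant fiber response, like the volunteer's pulse, would show that stimulation is getting through without showing that the outcome of interest is unaffected. A lone ascending ladder could therefore overestimate thresholds and suggest resistance where there is none.

Subthreshold trains can apparently protect flies against subsequent seizures, despite five-minute rests and to an extent that varies with genotype. The mechanism is untested, and each line needs its own check. I would randomly allocate twenty-five flies per genotype to 5, 10, 15, 20, 25 and 30 V, and the rest to 20, 25 and 30 V, stopping at the first seizure. The primary outcome would be the fraction seizing, compared between genotypes within each arm by Fisher's exact test. Resistance limited to the low start would suggest an effect of earlier stimulation, whereas resistance under both schedules would support lower baseline susceptibility.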